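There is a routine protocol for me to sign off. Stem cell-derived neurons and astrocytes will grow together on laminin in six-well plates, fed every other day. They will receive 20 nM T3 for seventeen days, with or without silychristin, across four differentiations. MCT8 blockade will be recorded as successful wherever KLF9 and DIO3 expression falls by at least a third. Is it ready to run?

The pass mark rests on something the cells do long after the hormone crosses their membranes. Whenever a test is that far removed from its target, a miss is ambiguous: either the inhibitor failed or the prediction did.

I have grounds to doubt this prediction. Brain organoids on a similar regimen can express more of these genes than with T3 alone, as they do under deiodinase inhibition. The effect has no established cause, so its occurrence in monolayers is only a suspicion. If it does occur, we would reject all four differentiations despite effective blockade.

I'll withhold approval until lower expression is removed as a requirement and we have piloted a medium assay. That means adding cell-free T3 wells and a T3 arm with 30 µM iopanoic acid, then sampling 48 hours after the last complete feed. Inhibition should reduce 1 − (T3 with cells / T3 without), provided cell numbers and survival are comparable. We should also quantify 3,3′-T2 and 3′-T1, looking for a steady ratio with silychristin and a T2-heavy one with iopanoic acid. I'll write the pass mark from our own depletion values.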